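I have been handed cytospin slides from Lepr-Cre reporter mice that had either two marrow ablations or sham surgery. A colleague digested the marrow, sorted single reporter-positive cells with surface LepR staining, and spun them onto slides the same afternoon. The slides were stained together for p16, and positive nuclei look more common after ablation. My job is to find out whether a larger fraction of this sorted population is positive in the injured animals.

Could these nuclei belong to fat cells? That would concern me in sections of fatty marrow, where adipocytes inherit the reporter and can supply most of the p16 signal. Here, though, I am scoring individual cells sorted for surface LepR, and digestion and sorting leave mature adipocytes largely behind. The slides hold the very population I was asked about, so a straightforward count will do. I will score them blind at one threshold, divide positive cells by total cells for each mouse, and compare the groups, reporting the result for sorted stroma.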